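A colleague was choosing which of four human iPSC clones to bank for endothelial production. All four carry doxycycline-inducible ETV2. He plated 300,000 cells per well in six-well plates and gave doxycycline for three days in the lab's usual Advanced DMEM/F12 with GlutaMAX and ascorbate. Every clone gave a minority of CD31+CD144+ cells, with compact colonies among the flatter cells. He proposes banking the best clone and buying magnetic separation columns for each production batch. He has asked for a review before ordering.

Purity after ETV2-only induction depends heavily on the medium, so these percentages do not yet show what any clone can do. Advanced DMEM/F12 commonly leaves most cells unconverted in this setting, which fits the colonies he saw. It contains insulin, which lowers purity, although insulin does not account for every difference between media.

He should hold the order and keep all four clones. For the repeat, he should seed each at 1, 2 and 3 million cells per well on Matrigel in mTeSR with 10 µM Y-27632. A day later, he should confirm near confluence, rinse, and switch to plain DMEM/F12 containing 1 µg/mL doxycycline, with no insulin, serum or growth factors. He should feed daily and stain at 72 hours.

A responsive clone should exceed 95%, which would make the columns unnecessary. That expectation rests on few lines, so he needs three independent runs. He should then choose on both purity and yield, calculated as viable harvest × double-positive fraction ÷ cells seeded. A yield below one is normal and is no reason to reject a clone.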